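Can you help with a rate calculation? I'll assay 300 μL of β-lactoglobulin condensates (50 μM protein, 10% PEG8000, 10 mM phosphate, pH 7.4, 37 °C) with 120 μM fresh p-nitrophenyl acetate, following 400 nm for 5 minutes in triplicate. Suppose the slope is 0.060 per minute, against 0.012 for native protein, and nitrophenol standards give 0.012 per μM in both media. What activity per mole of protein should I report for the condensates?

Your standards take care of the most obvious difference between the two samples. PEG could shift nitrophenol's ionisation or absorbance, but you get 0.012 per µM in both media, so the same conversion applies, provided the volume and path length match the assay. The condensate slope is then 5.0 µM per minute, and the native slope is 1.0.

The standards don't correct for spontaneous ester hydrolysis, which doesn't cancel in a ratio and could differ in PEG. In dilute phosphate at pH 7.4 and 37 °C, I would roughly estimate 0.1 to 0.3 µM per minute. That is only a few percent of your condensate rate, although it matters more for the native value. PEG would have to accelerate it more than tenfold to explain the difference, which is unlikely. Subtract a protein-free slope for each medium if you haven't already.

The condensates also scatter light, but constant turbidity only changes the intercept. To account for the extra slope, scattering would have to rise by 0.24 absorbance units in five minutes. That is unlikely for a preformed, temperature-equilibrated suspension, and a trace without substrate would show it.

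Finally, the condensates consume about 21% of the substrate, against 4% for native protein. At worst, that puts the five-minute average roughly 10% below the initial rate, so use the early portion if the trace bends.

I would report an apparent activity of 0.10 mol nitrophenol per mol protein per minute (1.7 × 10⁻³ per second), from 1.5 nmol per minute divided by 15 nmol of protein. Native protein gives 0.020 per minute, so the enhancement is about fivefold before any blank correction. State that this is per total protein monomer at 120 µM substrate, pH 7.4 and 37 °C. It isn't a kcat, since saturation is untested and the run covers only half a turnover per protein.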